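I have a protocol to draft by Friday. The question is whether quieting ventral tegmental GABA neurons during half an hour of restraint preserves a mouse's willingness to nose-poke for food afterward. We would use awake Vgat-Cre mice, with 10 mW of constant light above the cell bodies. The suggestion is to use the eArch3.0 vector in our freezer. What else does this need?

It needs a different vector. Under these conditions, eArch3.0's effect on accumbens oscillations subsides over a minute, while eNpHR3.0's covers the half hour and alters later behavior. If that decline reflects neurons resuming their firing, the freezer stock would leave much of the stressor poorly inhibited.

The picture varies between labs, so I'll record responsive units in a few restrained mice, setting early, late and post-light rates against light-off rates under restraint. I'm ordering eNpHR3.0, and nose-poke testing starts once I see firing stay down throughout.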